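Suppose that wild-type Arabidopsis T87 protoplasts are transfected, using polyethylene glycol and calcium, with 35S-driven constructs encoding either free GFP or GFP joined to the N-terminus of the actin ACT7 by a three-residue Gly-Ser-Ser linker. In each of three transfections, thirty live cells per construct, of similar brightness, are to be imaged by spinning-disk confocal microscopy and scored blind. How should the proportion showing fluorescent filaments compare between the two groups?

Free GFP should fill the cytoplasm and nucleus, so the comparison depends on whether enough fusion enters filaments to stand out against its own soluble pool.

My main concern is the tag. Actin's N-terminus is exposed, and N-terminal fusions can copolymerize with native actin. However, three residues hold a 27 kDa barrel only about a nanometre away, where it can hinder binding partners and assembly. Plant cells keep most actin unpolymerized, largely bound to profilin, and rely heavily on formins, which can discriminate against tagged subunits. With little polymer to begin with, even a severalfold handicap could bury the filaments in diffuse fluorescence. That seems plausible here, and matching total brightness would not correct it.

Wall digestion, osmoticum, PEG and calcium can also disturb actin, but recovered, living protoplasts normally retain a network, so these are unlikely to decide the outcome. Cytoplasmic strands can resemble cables even with free GFP, so score cortical filaments.

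I would expect mostly diffuse fluorescence, perhaps with puncta, and few or no convincingly filament-positive cells with the fusion, leaving it close to free GFP's near-zero proportion. The exact penalty needs testing. Include a longer linker, such as six Gly-Ser-Ser repeats, and stain parallel cells with phalloidin to confirm that the native network is intact.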